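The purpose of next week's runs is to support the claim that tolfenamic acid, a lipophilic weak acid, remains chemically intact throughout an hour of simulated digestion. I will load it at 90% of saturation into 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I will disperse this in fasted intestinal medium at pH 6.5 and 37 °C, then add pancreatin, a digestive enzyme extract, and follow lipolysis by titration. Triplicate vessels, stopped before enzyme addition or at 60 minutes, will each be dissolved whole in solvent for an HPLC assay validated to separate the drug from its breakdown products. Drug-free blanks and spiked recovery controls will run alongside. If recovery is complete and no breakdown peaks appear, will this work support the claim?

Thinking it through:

The HPLC will measure how much parent drug is present in each whole vessel, before digestion and after an hour, and that is very close to the thing you want to claim.

The obvious concern with a formulation loaded to 90% of saturation is precipitation. Ethanol leaves on dispersion and the glycerides are digested, so solvent capacity may fall and drug may move among oil, micelles and solid. However, precipitated tolfenamic acid is still tolfenamic acid. Because you dissolve the entire contents, it is counted wherever it ends up, and your claim does not depend on its staying in solution.

A breakdown product could mislead you by hiding under the parent peak or escaping detection. Your validated separation addresses the first possibility, and an invisible product would still show up as missing parent. The same holds for any ester formed with ethanol or glycerides. Meanwhile, the blanks reveal interference from the digest, and the spikes check for losses or signal changes during preparation.

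Sampling only at the two ends could miss something in between, but the drug would have to react and then regenerate completely by 60 minutes. Tolfenamic acid has no ester or amide bond for the enzymes to cleave, and there is no plausible cycle of that kind at pH 6.5 and 37 °C. Gaining or losing a proton is not degradation. Finally, inactive pancreatin would make the test too gentle, but your titration will show whether lipolysis took place. The drug is itself an acid, yet its ionisation would not mimic the sustained release of fatty acids after you add enzyme.

Yes, I am confident that complete recovery with no breakdown peaks would support the claim that tolfenamic acid remains chemically intact over this hour of simulated digestion, within the precision of your assay. Go ahead with the runs as planned.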